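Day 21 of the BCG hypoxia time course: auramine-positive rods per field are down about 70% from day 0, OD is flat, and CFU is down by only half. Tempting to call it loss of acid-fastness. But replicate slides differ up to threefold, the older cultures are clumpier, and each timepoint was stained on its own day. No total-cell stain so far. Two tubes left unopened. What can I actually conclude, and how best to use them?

You can't call it loss of acid-fastness yet. A 70% drop is about threefold, the same as your slide variation. Clumping, cells washing off and staining differences could each produce it. Clumping could also halve CFU, and flat OD only argues against major lysis.

Keep both tubes sealed until you can measure the acid-fast fraction of total cells.

- Practise on aerobic BCG. Disperse with glass beads in 0.05% Tween 80, spot onto coated slides, and aim for replicates within about 20%. Albumin with heat alone holds cells poorly. UV-C afterwards makes it stick, but skip that here because UV can itself weaken acid-fast staining.
- Image the same fields by phase contrast before and after staining, then by fluorescence. This separates detached rods from unstained ones. Auramine's broad emission makes a second dye harder to interpret.
- Open one tube, plate immediately for CFU before and after dispersal, and fix the rest. Stain at least three slides alongside identically fixed log-phase cells and any saved day 0 material, scoring 300 cells per slide blind.
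- Use the second tube as a replicate in the same staining run, since a lone later timepoint would add little.

Retained but auramine-negative rods in both tubes, with bright controls, would support loss of acid-fastness, pending an independent repeat. An unchanged positive fraction points to preparation artefacts, and CFU recovering after dispersal points to clumping. Next time, fix aliquots at every timepoint and stain them together.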